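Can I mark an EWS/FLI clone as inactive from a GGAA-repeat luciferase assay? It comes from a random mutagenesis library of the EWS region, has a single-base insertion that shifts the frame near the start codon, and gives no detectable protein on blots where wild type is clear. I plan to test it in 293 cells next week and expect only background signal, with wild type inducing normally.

Judging from the isolated repeat alone can wrongly condemn an expressed low-complexity-domain mutant, because such a protein may still drive the native promoter and partly work in sarcoma cells. Those mutants need both reporters.

Your clone has an early frameshift and makes no detectable protein, and no promoter context can make up for that. Adding the native promoter would gain you nothing here. Run your planned assay with wild type and empty vector, and when the clone reads at background, mark it inactive because it is not expressed.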